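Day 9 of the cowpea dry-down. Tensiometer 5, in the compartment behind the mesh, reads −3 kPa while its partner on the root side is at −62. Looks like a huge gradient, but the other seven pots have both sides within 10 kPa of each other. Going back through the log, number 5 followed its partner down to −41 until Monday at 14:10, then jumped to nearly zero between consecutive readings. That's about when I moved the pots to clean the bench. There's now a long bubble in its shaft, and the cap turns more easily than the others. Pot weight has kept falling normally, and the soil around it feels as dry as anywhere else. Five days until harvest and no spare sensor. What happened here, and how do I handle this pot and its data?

Tensiometer 5 almost certainly lost its seal when the pots were moved. A loosened cap lets air in and releases the suction, which explains both the sudden jump and the bubble. With the soil still dry and the pot losing weight normally, there's no reason to believe the gradient. A cracked cup or shaft is the less likely alternative.

Try repairing it in place today. Remove the cap, check the seal for grit or damage, and refill with boiled, cooled water. Tap out the bubbles, or draw them out with a syringe or hand pump, then close it snugly. Work quickly, since water seeps into the soil while it's open, and gently firm the soil around the shaft. If it heads back towards its partner within several hours to a day, it's working. If it stays near zero or fills with air again, try a new O-ring or PTFE tape once, then leave it, since pulling it out could damage the mesh or disturb the compartment. At around −60 kPa you're also approaching the practical limit of about −80, so even good sensors may fail before harvest.

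Keep the data up to the last reading before Monday's jump, and mark everything afterwards as missing until the repaired sensor has settled. Keep the raw values with a note of the cause, and don't fill the gap with the partner's readings. Flag the readings after repair too, as refilling wets the soil locally.

The pot can stay in the experiment on its usual schedule, because its plant, weight and root-side data are still valid. At harvest, measure gravimetric water content on both sides of the mesh in all eight pots, sampling a little away from the cups. That will show whether this one behaved like the others even if the sensor never recovers. Check the other caps now, and lift pots by the base when you next move them.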